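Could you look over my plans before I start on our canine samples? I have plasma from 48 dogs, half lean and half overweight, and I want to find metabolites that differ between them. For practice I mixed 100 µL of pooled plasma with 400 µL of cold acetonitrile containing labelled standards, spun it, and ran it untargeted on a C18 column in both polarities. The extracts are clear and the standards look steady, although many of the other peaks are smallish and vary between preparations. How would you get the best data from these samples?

Most people would first inject more extract or add acid to the autosampler vial. Neither retrieves anything left in the pellet, and acidic mobile phase will not either. The likely, though unproven, trouble is that hydrophobic metabolites precipitate along with their carrier proteins. Your standards can miss this because they arrive in the solvent and never equilibrate with those proteins.

The change that matters is to make the plasma 1% formic acid by volume before the acetonitrile goes in. Don't use less, and expect nothing extra from going up to 5%.

1. Divide the sample volume by the stock percentage minus one. With 10% aqueous formic acid, your 100 µL needs 100/9, or 11.1 µL.
2. Add it, vortex for 30 seconds, and hold on ice for the same short time in every tube.
3. Add four volumes of cold acetonitrile, about 445 µL, and vortex for another 30 seconds. Premixing the acid into this solvent also works, but is a little less reproducible.
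4. Chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C, and take the supernatant.
5. Put blanks and pooled controls through the same steps.

The evidence is from a single laboratory, so try this on your pool first. Prepare at least five replicates each way, run both polarities, and calculate each feature's CV as 100 × standard deviation / mean. Switch if intensities rise, more features come in under 30% and 5% CV, and the compounds you care about survive. Look for more signal in both modes and closer replicates mainly in positive mode. A slightly shorter feature list is no reason to reject it.

Check amino acids, other very polar compounds and acid-labile targets separately, since some lose signal. Then use one preparation for all 48 dogs, because the extraction can change which features rank highest.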